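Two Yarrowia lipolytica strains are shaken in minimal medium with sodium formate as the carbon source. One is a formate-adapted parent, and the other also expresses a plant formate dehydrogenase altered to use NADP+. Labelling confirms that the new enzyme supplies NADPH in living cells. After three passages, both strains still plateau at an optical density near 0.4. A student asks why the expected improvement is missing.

Labelling shows where electrons go without showing what harm follows. Formate impedes complex IV, and surplus NADPH may further increase reactive oxygen species (ROS). Write the log density difference as a gain G minus an oxidative cost C:

Δ₀ = ln(engineered / parent) = G − C.

Here Δ₀ is about zero, so G and C are about equal, but both could be large. A second equation is needed. Give both strains 10 mg/L butylated hydroxytoluene, alongside acetone-matched controls. Any shared improvement drops out of the ratio, and removing a fraction f of the cost gives

Δ₁ = G − (1 − f)C.

Subtraction yields Δ₁ − Δ₀ = fC, the cost recovered. Estimate this difference and Δ₁, with confidence intervals, from three or more independent clones per strain. If both are positive, the enzyme had a concealed benefit and is worth pairing with an antioxidant enzyme.

A zero difference could mean either no cost or failed protection, so compare ROS across the four groups with dichlorofluorescin diacetate. That check also matters because the effect is thinly documented and other laboratories' results are mixed.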